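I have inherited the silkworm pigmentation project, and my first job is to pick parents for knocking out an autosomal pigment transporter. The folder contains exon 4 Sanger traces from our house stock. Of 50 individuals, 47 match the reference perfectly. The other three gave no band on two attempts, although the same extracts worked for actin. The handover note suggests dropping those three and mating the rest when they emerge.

Three extracts amplify actin yet repeatedly refuse to amplify exon 4. Their DNA is usable, so I should consider that the blank is their genotype. If both chromosomes lack a primer site, many siblings will lack it on one, and those siblings will give perfect traces from the remaining copy.

How many might there be? Assuming random mating, q = √(3/50), or about 0.24, so 2q(1−q) is roughly 37%. Dropping the blanks would leave most of the deleted chromosomes in my breeding stock, ready to produce mutant controls.

I'll try neighboring exons on the three, walk outward until products return, and sequence cDNA across any gap. They stay in their own box as references.

The decisive job is counting copies in the moths I intend to mate. I'll run exon 4 qPCR against a single-copy autosomal gene and accept normalized ratios near 1, rejecting those near 0.5. The assay is untested here, so I'll check that it resolves a twofold difference. Then I'll rear each pair's brood separately and recheck dosage and color before mixing broods.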